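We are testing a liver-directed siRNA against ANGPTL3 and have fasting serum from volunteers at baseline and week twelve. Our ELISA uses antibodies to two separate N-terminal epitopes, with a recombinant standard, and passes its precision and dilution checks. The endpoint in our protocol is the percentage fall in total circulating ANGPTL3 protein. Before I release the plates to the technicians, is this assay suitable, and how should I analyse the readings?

Yes, use the ELISA you have. A two-epitope sandwich becomes misleading when its result is taken as the amount of ANGPTL3 able to inhibit endothelial lipase. That activity needs trimers, while much of the protein in serum appears to be monomer, and the sandwich detects both. Such a question calls for an assay with the same monoclonal on both sides.

Your endpoint is total circulating protein. Monomers are part of what you set out to count, so their signal belongs in the result and a trimer assay is unnecessary.

Put each volunteer's two samples on the same plate, in duplicate, with standards and quality controls. Choose dilutions that keep both within the quantifiable range, remembering that treated samples may be much lower. Decide beforehand how to handle values below that range.

For each person, calculate percentage reduction as 100 × (1 − week-twelve concentration / baseline concentration). Summarise the reductions with a confidence interval, and report them as the fall in total serum ANGPTL3.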